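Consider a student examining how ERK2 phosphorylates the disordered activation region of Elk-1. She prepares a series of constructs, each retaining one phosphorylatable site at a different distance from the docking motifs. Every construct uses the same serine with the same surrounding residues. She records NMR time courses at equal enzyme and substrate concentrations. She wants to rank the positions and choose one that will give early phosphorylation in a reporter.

The customary analysis assigns rate differences to position relative to the docking motif, and its weakness is that sequence often changes along with position. This matters for JNK1 sites about 13 to 43 residues downstream of the D-motif. Their order mainly reflects flanking sequence and a preference for serine over threonine, so a near serine can create a false impression that proximity is responsible.

The student's series carries one unchanged site throughout, so neither acceptor nor flanks can explain a difference. Position is also known to govern rates for ERK2 acting on Elk-1. She can therefore use the customary analysis without making acceptor exchanges.

She should convert peak intensities to occupancies, fit p(t) = 1 − exp(−kt) where the curves follow that form, and rank the positions by k. The largest value identifies her candidate. Laboratories have obtained mixed results on such ordering rules, and a ranking may not carry over to another construct. She should check the chosen position in the finished reporter, particularly if it has additional sites, because Elk-1 sites compete for ERK2.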